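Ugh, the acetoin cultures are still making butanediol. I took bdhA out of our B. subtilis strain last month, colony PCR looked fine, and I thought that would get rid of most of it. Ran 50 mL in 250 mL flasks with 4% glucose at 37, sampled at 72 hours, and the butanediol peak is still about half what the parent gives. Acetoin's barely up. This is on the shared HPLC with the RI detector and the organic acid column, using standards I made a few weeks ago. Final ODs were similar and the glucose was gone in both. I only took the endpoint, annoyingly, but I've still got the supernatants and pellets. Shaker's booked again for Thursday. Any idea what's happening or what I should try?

My best bet is that your knockout is fine and another dehydrogenase is reducing the acetoin. Residual butanediol is known in bdhA mutants, particularly late in culture, and 50 mL with 4% glucose will become oxygen limited, which favours reduction. Acetoin is probably also being eaten: once glucose runs out, acoABCL is derepressed, so by 72 hours you may have missed a much bigger difference between the strains.

Before Thursday, check the HPLC, since acetoin and the butanediol isomers run close together on these columns. Rerun the supernatants with fresh, separate standards, uninoculated medium and a spiked mutant sample. A shoulder after spiking, or a peak in the blank, means you're counting something else. Include both meso and (R,R) butanediol if you can, as losing just one isomer would point to a second enzyme. If the peaks won't resolve, use GC.

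Surviving bdhA is less likely, but your pellets can settle it. The culture could be mixed or, if you used pMAD or a similar integration and excision method, the clone could have picked up a copy elsewhere, which flanking PCR misses. Run PCRs with flanking primers and a pair wholly inside the deleted sequence, with parent and water controls. A clear internal product from the mutant means restreaking and rechecking with fresh DNA before you inoculate. If it stays positive, the copy may or may not be expressed, but switch to an independent clone that tests negative.

On Thursday, run both strains at your current 50 mL and at 25 mL in baffled 250 mL flasks at 220 to 250 rpm, in duplicate if there's room. Sample at roughly 12, 24, 36, 48 and 72 hours for OD, glucose and both products. Add a flask of sterile medium with a known amount of acetoin to measure evaporative loss.

If extra air cuts the butanediol, keep the smaller volume. If acetoin peaks and then falls, harvest as the glucose runs out, which may be all you need. A fall with no matching rise in butanediol, beyond the sterile flask's loss, makes acoA the next deletion. If butanediol persists even with good aeration and an early harvest, try expressing a water-forming NADH oxidase before hunting for other reductases.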